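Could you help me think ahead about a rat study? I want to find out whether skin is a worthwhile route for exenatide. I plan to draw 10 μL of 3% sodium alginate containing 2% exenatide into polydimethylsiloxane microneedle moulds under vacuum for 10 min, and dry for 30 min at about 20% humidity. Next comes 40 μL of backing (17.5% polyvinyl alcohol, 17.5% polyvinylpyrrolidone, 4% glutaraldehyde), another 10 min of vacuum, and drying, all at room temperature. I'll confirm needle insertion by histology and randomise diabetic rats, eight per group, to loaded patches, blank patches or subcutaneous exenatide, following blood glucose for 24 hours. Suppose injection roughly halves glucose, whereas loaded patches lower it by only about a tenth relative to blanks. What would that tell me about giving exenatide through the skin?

Suppose I concluded that skin was a poor route and was wrong. Histology would have shown that the needles entered, the injection that stock exenatide works, and the blanks what the patch alone does. None would have shown that the patch still contained active, releasable peptide, so I work back through its manufacture.

Vacuum and drying could cause some aggregation, but they would have to inactivate most of the dose to explain this result. That is unlikely for a small peptide dried briefly at room temperature in a polysaccharide.

The backing worries me much more. Taking the percentages as weight per volume, 40 μL of 4% glutaraldehyde supplies about 16 μmol, against about 0.05 μmol of exenatide, a roughly 300-fold excess. The wet backing will rehydrate the alginate, and glutaraldehyde can diffuse the length of a microneedle within minutes, then keep reacting during drying. Polyvinyl alcohol will not reliably consume it first, because acetal formation is slow without acid. Exenatide has two lysines and an N-terminal histidine that is important for receptor activation, and their amines are ready targets. I would expect extensive modification and cross-linking, leaving much of the drug inactive or trapped. The nominal 200 μg load far exceeds a typical effective rat injection, so even a small surviving fraction could give the weak response.

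That result would therefore tell me little about skin as a route. Its likeliest explanation is that the backing damaged the drug. Before using rats, I would omit glutaraldehyde, since polyvinyl alcohol and polyvinylpyrrolidone dry into a serviceable backing without it. I would compare needle extracts from both versions for intact exenatide by LC-MS and for GLP-1 receptor activity. Then I would test the active patches against a known injected dose, measuring plasma exenatide and the drug remaining in used patches. Only poor exposure from demonstrably active, releasable drug would count against delivery through skin.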